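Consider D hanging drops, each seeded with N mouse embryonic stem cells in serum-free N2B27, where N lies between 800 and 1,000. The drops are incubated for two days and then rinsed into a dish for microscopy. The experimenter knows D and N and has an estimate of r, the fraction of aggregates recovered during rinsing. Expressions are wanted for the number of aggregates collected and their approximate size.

First measure k, the mean aggregate count in about ten intact drops, since existing evidence is only qualitative. Cells in N2B27 drops typically gather into multiple unequal clusters. Setting k = 1 borrows from serum/LIF drops or round-bottomed N2B27 wells, which behave differently.

Summing over drops gives Dk aggregates, of which Dkr are collected. Sharing N cells among k clusters gives at most N/k founding cells on average. Because volume follows cell number, equal spheres would have k^(-1/3) times a single aggregate's diameter. Actual shares are uneven, so measure the spread too.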